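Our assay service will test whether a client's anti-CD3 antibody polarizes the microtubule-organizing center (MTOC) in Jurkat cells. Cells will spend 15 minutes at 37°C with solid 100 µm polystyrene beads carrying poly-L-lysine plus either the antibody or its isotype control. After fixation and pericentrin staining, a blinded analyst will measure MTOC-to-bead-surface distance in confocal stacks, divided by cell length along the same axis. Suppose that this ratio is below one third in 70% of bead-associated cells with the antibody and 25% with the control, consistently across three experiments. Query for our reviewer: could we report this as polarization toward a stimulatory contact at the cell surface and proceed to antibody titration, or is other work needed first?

Start with the sizes. A Jurkat cell is about 12 µm across, so a 100 µm bead is eight times wider and has several hundred times its volume. With a small bead, you might wonder whether the cell had wrapped around it or swallowed it, making closeness to the MTOC misleading. Here the cell meets an almost flat, solid wall that it can neither engulf nor enter. Distance to the bead therefore measures distance to a contact at the cell surface.

Next, ask what chance would give. A point placed randomly within a sphere falls in the third of its diameter nearest the bead about 26% of the time. Real cells have a large nucleus, so this is only a guide, but the control's 25% fits random orientation and 70% is far above it. MTOC movement takes a few minutes, so fifteen is long enough.

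Could adhesion or shape explain the difference? Poly-L-lysine provides attachment in both groups, and the isotype accounts for having antibody on the bead. Anti-CD3 can flatten cells, bringing everything closer to the surface, but dividing by cell length along the same axis largely removes that effect. An MTOC halfway up a flattened cell still scores one half.

Finally, consider the measurement. Polystyrene bends light and can degrade the image, but both groups use the same beads, and the shift from mid-cell to contact spans several micrometres, compared with confocal resolution of about a micrometre or better. Blinding guards against biased scoring, and agreement across three experiments makes a preparation accident unlikely.

Yes, you can confidently report that the antibody polarizes the MTOC toward the stimulatory contact at the cell surface. Proceed to the antibody titration with the assay as designed.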